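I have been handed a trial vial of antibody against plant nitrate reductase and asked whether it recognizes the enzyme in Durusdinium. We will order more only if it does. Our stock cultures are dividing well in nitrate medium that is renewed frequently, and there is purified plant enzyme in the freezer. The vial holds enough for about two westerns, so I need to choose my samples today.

The usual test would be to blot the stock culture, but that could make me reject a good antibody. Symbiodiniaceae growing steadily on nitrate may contain too little of the enzyme to detect. It builds up when starved cells get nitrate back.

I will save stock samples, move three exponential cultures into nitrogen-free medium for four days, and collect a baseline. Each will then be split into 500 μM nitrate, 500 μM ammonium and no nitrogen, under about 150 μmol photons per square metre per second. The nitrate flasks must be free of ammonium, which suppresses the response. I will harvest at three and six hours and extract immediately. That schedule comes from Symbiodinium and Breviolum, so my first blot doubles as a timing pilot.

I am looking for an induced band near 110 kDa, relative to cytochrome f. If the purified enzyme is blank, I will troubleshoot the blot. If only the algae are blank, I must check induction and extraction before blaming recognition. A candidate band will need peptide competition or mass spectrometry.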